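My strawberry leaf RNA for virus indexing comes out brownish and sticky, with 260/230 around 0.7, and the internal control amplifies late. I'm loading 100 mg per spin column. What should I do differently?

Drop to 30–50 mg of young leaf and switch to a CTAB extraction before the column. The brown is oxidised polyphenols and the stickiness is polysaccharide, and both inhibit RT-PCR.

Grind in liquid nitrogen and, before it thaws, add 1 mL of buffer at 65°C (2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris pH 8, 25 mM EDTA), with 2% mercaptoethanol added fresh in the fume hood. Incubate for ten minutes and extract twice with chloroform:isoamyl alcohol (24:1). Mix the aqueous phase with half a volume of ethanol and load it. Add an extra ethanol-based wash and a dry spin, since guanidine carryover also lowers 260/230.

To avoid chloroform, try 30 mg with 2% PVP-40 in your kit's lysis buffer, spinning out debris before loading. If either prep stays sticky, precipitate overnight at 4°C with 2 M lithium chloride and wash with 70% ethanol.

Meanwhile, reverse transcribe your existing RNA neat and at 1:10. The dilution should come up about 3.3 cycles later, so a much smaller gap confirms inhibition. A normal gap points to low yield or degradation, which a gel will show. Repeat any virus negatives from these preps, as they could be false.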